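An analyst measuring oxidised glutathione in blood would naturally assume that an extraction solvent is gone once its layer is discarded. Yet samples extracted with chloroform drive the subsequent enzyme reaction more slowly than unextracted standards do, probably because some solvent remains in the water.

Someone preparing a rapid nanopore library might likewise expect more DNA extract to produce more reads. With one commercial elution buffer, larger volumes reportedly inhibit the preparation instead, possibly because they deliver more azide. In each case, a remnant of the previous step appears to weaken the current one.

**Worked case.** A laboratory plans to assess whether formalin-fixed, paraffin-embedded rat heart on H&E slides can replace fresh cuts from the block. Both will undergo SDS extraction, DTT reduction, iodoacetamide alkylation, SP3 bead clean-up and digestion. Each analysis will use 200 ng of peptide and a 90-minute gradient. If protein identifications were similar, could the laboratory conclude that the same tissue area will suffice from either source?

One source carries remnants of earlier processing into the reactions, where they may reduce the amount of product. The dyes stand where the solvent and buffer stood. Here, however, injecting a fixed mass would conceal any deficit, since a poor digest and a rich one each contribute 200 ng. The laboratory could declare them equivalent and later run short with small specimens.

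In human brain, reducing and alkylating in H&E lysate can remove up to 80% of peptide yield while identifications stay similar. Eosin is probably responsible, and performing SP3 clean-up first restores approximately the unstained yield. For heart, this is a suspicion to test. Bind proteins with 2.5 volumes of acetonitrile, wash twice in 70% ethanol and once in acetonitrile, and then reduce, alkylate and digest. Run the original order alongside, using matched sections from several rats, and measure peptides fluorometrically per amount of tissue. With clean-up first, stained yield should approach unstained yield.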